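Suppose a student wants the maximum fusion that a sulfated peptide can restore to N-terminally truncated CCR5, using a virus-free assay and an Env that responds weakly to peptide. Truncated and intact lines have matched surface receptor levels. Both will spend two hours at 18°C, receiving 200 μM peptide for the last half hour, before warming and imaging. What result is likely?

Poor expression of the truncated receptor is the obvious worry, but the levels are matched.

What remains is one treatment applied to dissimilar subjects, which favours whichever it happens to suit. In grid-cell research, for example, analysing only the most active moments makes recordings look better than simple simulations, while random sampling reverses the verdict. Here the cold hold suits intact CCR5, so the student will probably underestimate rescue severalfold.

The particular difficulty is that truncated CCR5 engages poorly at 18°C, and its engagement appears to be a slow step that requires bound peptide. The student should therefore add peptide on mixing the cells, hold for two hours at the warmest temperature that blocks fusion, about 27°C, and continue for two hours at 37°C without removing it. The intact reference keeps its 18°C hold.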